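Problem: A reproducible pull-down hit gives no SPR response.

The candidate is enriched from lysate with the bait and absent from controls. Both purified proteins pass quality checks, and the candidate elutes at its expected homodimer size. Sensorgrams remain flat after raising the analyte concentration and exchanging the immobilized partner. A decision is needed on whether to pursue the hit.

Possible cause: The bait recognizes a surface exposed only on free subunits. These may occur in lysate but are scarce in concentrated preparations, whichever partner is immobilized. The frequency of this cause is unknown, so test it directly.

Remedy:

1. Immobilize the candidate by low-density amine coupling with light activation. Record the signal.
2. Inject 10 mM glycine for 30–60 seconds, using the mildest effective pH from 3 down to 2. Re-equilibrate in running buffer.
3. Verify that half the signal remains, or 1/n for n subunits. If more remains, try a lower pH within that range or lighter coupling.
4. Inject bait again at 0.05–25 µM.
5. Rule out stickiness with unrelated analytes and an unrelated acid-treated ligand.

Decision: Pursue specific, concentration-dependent binding. Discard the hit when the verified monomer and both intact orientations are all negative. Report a negative without verified dissociation as unresolved.

Limits: Do not use this procedure for covalently joined or irreversibly unfolding subunits. Binding does not demonstrate a native fold or biological function.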